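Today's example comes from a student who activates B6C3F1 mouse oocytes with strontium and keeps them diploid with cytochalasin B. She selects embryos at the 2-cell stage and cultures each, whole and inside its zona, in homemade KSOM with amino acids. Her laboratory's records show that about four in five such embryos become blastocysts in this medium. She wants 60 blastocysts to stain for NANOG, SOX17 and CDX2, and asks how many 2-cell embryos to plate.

Before we divide one number by another, we should ask whether the recorded rate belongs to the embryos she will actually grow. There is a case in which borrowing it goes badly wrong. When a mouse parthenote is separated into its two blastomeres, the halves can largely fail in KSOM with amino acids, even though that medium supports whole parthenotes and halves of fertilized embryos. For that work, you would start with a commercial single-step human IVF medium, such as SAGE 1-Step, and compare media on split parthenotes before settling the numbers.

Now look at what she does at the 2-cell stage. She leaves each embryo whole. The trouble requires parthenogenesis and splitting together, and she has only the first. Her records also describe the same kind of embryo in the same medium, so they are the right basis for planning.

She can keep her medium and do the ordinary calculation. Sixty divided by 0.8 is 75 embryos. Plating about 90 gives her room for batch variation and a few losses during staining.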